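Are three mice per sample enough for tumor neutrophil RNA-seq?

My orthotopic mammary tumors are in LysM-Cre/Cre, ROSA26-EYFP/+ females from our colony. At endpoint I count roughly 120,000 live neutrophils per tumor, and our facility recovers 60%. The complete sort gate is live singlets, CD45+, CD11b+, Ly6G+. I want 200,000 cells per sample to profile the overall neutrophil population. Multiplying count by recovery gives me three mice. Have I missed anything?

Your calculation is right. Each tumor should provide 120,000 × 0.6 = 72,000 cells, and 200,000 divided by 72,000 rounds up to three mice.

With this strain, people run into trouble when they require cells to be EYFP-positive. The reporter can mark far fewer neutrophils within a mammary tumor than in normal blood, perhaps just one in five, even with Cre on both chromosomes. Experience with that is mixed, so measure the positive share of your Ly6G+ cells against a Cre-negative tumor if you ever decide to collect by fluorescence.

Your gate, however, identifies neutrophils entirely with antibodies. They will be collected whether or not they express EYFP, so no labeling factor belongs in your equation. This is also the appropriate gate for describing the whole population.

Go ahead and pool three tumors per sample, for about 216,000 cells. Compensate for EYFP as you would for any fluorophore in the tube, keep the suspension cold, and do your routine purity check. Count each independent pool as one biological replicate.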